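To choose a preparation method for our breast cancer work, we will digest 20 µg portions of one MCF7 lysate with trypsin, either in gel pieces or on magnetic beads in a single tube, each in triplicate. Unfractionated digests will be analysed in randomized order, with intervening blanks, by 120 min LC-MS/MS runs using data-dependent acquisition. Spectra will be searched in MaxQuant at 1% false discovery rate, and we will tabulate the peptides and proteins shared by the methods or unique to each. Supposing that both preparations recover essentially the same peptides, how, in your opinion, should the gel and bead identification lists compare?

Identical peptide mixtures give identical lists only if the instrument samples them completely. An unfractionated MCF7 digest presents roughly 100,000 or more detectable peptide features, while a 120 min run typically identifies a few tens of thousands. Data-dependent acquisition picks the most intense precursors at each moment, so small shifts in intensity and elution change which weaker ions are fragmented and which spectra pass the threshold.

This effect is large enough to shape the table. As a rough estimate, repeat injections of one digest share only 60 to 80% of their peptides and 80 to 90% of their proteins. Proteins agree better because any of several peptides can identify them. Pooling triplicates narrows the gap without closing it: a peptide detected with 30% probability per run has about a 45% chance of appearing in only one method's pooled list. False identifications at 1% contribute much less, and randomized order and blanks do not remedy incomplete sampling.

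The lists should therefore be similar in size but noticeably different in membership, even with identical recovery. Roughly 10 to 25% of each pooled peptide list and 5 to 15% of each protein list may look unique, mostly weak peptides and proteins supported by one or two peptides. These entries are not evidence of selective recovery. Between-method overlap should be compared with within-method overlap using equal numbers of runs, ideally including repeat injections. Match between runs and intensity comparisons will resolve many apparent absences. A preference is justified only by differences exceeding that baseline, such as entries consistently found in all three replicates of one method and absent or much weaker in the other.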